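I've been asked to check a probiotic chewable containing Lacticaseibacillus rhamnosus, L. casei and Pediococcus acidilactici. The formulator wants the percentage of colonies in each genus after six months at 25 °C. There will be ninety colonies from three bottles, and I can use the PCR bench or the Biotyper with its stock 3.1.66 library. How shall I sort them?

Direct spotting would be fastest, though it means matching close relatives against references, where a weak fit can yield a neighbour's name, probably because the profiles are so alike. On this library, a probiotic colony called L. zeae at 1.7–2.0 is most likely L. rhamnosus, for all that species' many entries. For a species count, I'd test that first.

But the swap only hurts if it carries a colony across a boundary I'm reporting. My categories are genera, and L. zeae, L. casei and L. rhamnosus all belong to Lacticaseibacillus. It may well happen without changing either percentage.

I'll spot all ninety directly, accept genus assignments from 1.7 as usual, group the library's older Lactobacillus names under their current genus, and report Lacticaseibacillus against Pediococcus.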